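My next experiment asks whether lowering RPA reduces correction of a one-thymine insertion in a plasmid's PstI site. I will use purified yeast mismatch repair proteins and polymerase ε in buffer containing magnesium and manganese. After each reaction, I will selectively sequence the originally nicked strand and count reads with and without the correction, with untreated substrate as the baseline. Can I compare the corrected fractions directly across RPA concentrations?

Yes, you can. This substrate causes trouble when repair is scored by PstI digestion, because the enzyme can break unrepaired molecules that carry a nick near the insertion. You are reading the strand's sequence, so that cleavage cannot contribute to your signal. Polymerase ε also does not restore the site by strand displacement as polymerase δ can.

For each sample, divide corrected reads by all reads from that strand spanning the site. Compare replicate fractions across the RPA series against your untreated baseline, as you planned.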